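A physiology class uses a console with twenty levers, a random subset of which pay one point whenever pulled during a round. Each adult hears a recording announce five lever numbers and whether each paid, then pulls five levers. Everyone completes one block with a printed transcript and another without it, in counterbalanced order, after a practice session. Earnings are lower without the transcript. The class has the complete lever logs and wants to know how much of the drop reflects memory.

Sort individuals by strategy before attributing the drop to memory.

1. Why are block means insufficient?

Without the transcript, a minority may replay every announced lever, duds included, despite understanding the rules. Averaging makes their accurate recall of levers resemble forgetting.

2. How do you identify them?

Within each block, exclude rounds where every announced lever paid. Flag anyone matching the entire set on at least half the remainder.

3. What should you report?

Give each block's proportion of copiers and the earnings gap with and without those people. Treat this as description, because transcript removal influences who copies.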